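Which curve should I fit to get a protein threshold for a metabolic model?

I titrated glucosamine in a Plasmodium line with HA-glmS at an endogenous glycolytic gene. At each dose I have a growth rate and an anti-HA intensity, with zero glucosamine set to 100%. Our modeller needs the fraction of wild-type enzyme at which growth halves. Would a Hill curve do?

Calibrate your horizontal axis before choosing a curve. Your 100% belongs to an edited locus, whose expression may differ from wild type even without glucosamine. Measure stage-matched, untreated parent and tagged parasites with a native-protein antibody, because anti-HA misses the parent. Calculate B = tagged/parent from normalised signals, then multiply every percentage by B. If B were two, an apparent 20% threshold would really be 40%. Also reference growth to the parent at each dose. Without that calibration, no fit can supply the wild-type fraction your modeller needs.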